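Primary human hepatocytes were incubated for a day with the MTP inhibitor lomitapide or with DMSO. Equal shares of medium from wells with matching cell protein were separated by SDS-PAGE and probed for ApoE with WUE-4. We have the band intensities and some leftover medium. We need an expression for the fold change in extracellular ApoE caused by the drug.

Intensity equals amount times detectability, so the observed fold change is the true one multiplied by the ratio of detectabilities. Sialylation reduces detectability by WUE-4 despite denaturation, and MTP inhibition can raise sialylation, imitating reduced output.

Removing sialic acid eliminates that difference. Incubate equal aliquots of each medium with and without neuraminidase at 37°C, before adding SDS, until further digestion adds no signal. Blot them together within the linear range and sum each lane's bands. With G = digested / mock, the original relative detectability is 1/G. Hence:

True fold change = mock fold change × G(lomitapide) / G(DMSO).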